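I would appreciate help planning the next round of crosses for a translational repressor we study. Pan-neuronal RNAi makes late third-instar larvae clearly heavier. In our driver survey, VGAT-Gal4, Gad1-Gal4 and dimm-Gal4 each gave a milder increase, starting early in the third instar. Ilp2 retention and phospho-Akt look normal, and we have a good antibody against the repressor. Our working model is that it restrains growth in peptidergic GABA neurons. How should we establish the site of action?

Commonly used VGAT-Gal4 and Gad1-Gal4 lines label different sets of larval neurons, and each set is only partly GABA-positive. VGAT-Gal4 and dimm-Gal4 also label the insulin-producing cells (IPCs), seven growth-regulating neurons per hemisphere, which Gad1-Gal4 misses. Your three phenotypes therefore need not share a source. Keep IPCs under consideration despite your insulin readouts, because they appear able to change size independently of insulin-like peptides. Pan-neuronal Gal80 and tsh-Gal80 would not distinguish them from other brain neurons.

Weigh males and females separately throughout the following steps.

1. Cross all three drivers to a reporter and stain for Ilp2 and GABA, including early third instars.
2. Run Ilp2-Gal4 knockdown beside the broad drivers. Heavier larvae would implicate IPCs, although this line also weakly labels some nerve cord neurons.
3. Build the decisive genotypes by combining VGAT-Gal4, and separately dimm-Gal4, with UAS-RNAi, Ilp2-LexA and LexAop-Gal80. Gal80 then blocks knockdown in IPCs. Compare knockdown with matched controls both with and without this subtraction. A return to normal mass implicates IPCs, a partial return suggests several sites, and unchanged overgrowth points elsewhere.
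4. Use your antibody to verify that the repressor is restored in IPCs. Allow for incomplete protection in roughly a fifth of larvae, which could masquerade as a second site. This check matters because subtraction is established for Ilp2-Gal4, and using it on broader drivers is an extension.
5. If Ilp2-Gal4 and Gad1-Gal4 each have partial effects, put both in one animal. A larger increase approaching the pan-neuronal one supports additive contributions.

The functional evidence behind this plan comes from a single gene, so yours may not act in IPCs. Even then, other GABA-negative neurons could be responsible. Describe the repressor as "required in Gad1-Gal4-expressing cells" until an intersectional experiment, validated by GABA staining, pins the effect on the GABA-positive subset.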